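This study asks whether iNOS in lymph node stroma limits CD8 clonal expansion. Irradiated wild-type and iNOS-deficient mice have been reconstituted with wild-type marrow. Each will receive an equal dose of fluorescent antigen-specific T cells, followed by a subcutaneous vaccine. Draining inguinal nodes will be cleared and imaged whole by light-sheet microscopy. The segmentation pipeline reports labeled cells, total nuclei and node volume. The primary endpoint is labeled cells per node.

**Rationale.** The endpoint will be interpreted only after lymphocyte trapping has been verified. Irradiation combined with host iNOS deficiency can prevent an inflamed node from accumulating circulating cells, although unirradiated knockouts accumulate them normally. Even a perfect image count could then show a decrease where the true effect on expansion is an increase. Support for this defect is limited and its mechanism is untested, so we will measure it directly.

**Steps**

1. We will add unirradiated wild-type and knockout mice. If numbers permit, both hosts will also receive knockout marrow, with knockout-into-knockout animals testing whether the intact phenotype survives transplantation.
2. Every group will have vaccinated and unvaccinated arms. All mice will also receive a fixed dose of polyclonal lymphocytes in a second color as bystanders.
3. A pilot will identify a harvest day before effector exit. A later cohort will supply blood and spleen, where differences may persist after fading in nodes.
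4. For the same node in each mouse, we will record total nuclei, bystanders, and specific cell number and frequency. Volume alone is unsuitable because edema and clearing alter it.
5. Each group's swelling ratio will be exp(mean ln count in vaccinated mice − mean ln count in unvaccinated mice), calculated separately for nuclei and bystanders.
6. We will compare ratios using the group-by-vaccination interaction on log counts, with 95% confidence intervals and the mouse as the unit. Wide intervals will be treated as inconclusive.

**Decision rules.** Given comparable trapping, an excess of specific cells in both knockout hosts and intact knockouts will support suppression by radioresistant cells, including any surviving host leukocytes. Agreement with intact mice is required because transplantation can alter responses even when nodes enlarge.

A ratio near one alongside swollen controls will leave the stromal contribution unresolved, whatever the specific counts or densities. We would then pursue stromal conditional deletion without irradiation.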